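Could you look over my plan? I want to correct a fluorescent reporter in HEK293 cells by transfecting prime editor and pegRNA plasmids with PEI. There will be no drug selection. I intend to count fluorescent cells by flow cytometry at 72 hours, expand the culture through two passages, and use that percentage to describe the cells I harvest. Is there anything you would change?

Take the percentage on the day you harvest. In unselected HEK293 reporter cultures, the edited fraction falls considerably after 72 hours, especially with PEI. The correction is inherited, but only transfected cells can acquire it, and their neighbors overtake them, probably because delivery kills or slows the cells that received the most.

Replace PEI with Lipofectamine LTX, FuGENE 6 or TransIT-LT1. Set up replicate cultures, and read them at 72 hours and again after your second passage. If the drop exceeds the scatter among replicates, the first number overstates your yield.

Is this sure to fix things? You can rely on those reagents to give a higher edited fraction and a smaller loss in HEK293 cells, and on a harvest-day reading to describe what you collect. You cannot rely on the fraction holding steady, because some loss remains even with gentle delivery. Make the switch, grow enough cells to allow for a reduced edited share, and label the harvest with its own measurement.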